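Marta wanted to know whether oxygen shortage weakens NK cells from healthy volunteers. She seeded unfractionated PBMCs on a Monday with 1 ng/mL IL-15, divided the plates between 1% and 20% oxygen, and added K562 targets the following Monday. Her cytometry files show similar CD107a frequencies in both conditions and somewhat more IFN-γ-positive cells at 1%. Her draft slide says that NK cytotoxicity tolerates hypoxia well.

Move the challenge to Thursday, day 3, still using unfractionated PBMCs, because purified NK cells barely show this suppression. Both markers should then be lower at 1%. Subtract unstimulated values, calculate each volunteer's 1%/20% ratio, and plot the two conditions alongside it.

Over a week, degranulation evens out and the IFN-γ difference flips, probably because cells at 20% make less cytokine as they divide. The slide's claim needs a target-death assay, since killing remains weak even when CD107a looks normal. This timing is not firmly established, so Marta should retain some Monday wells for comparison.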